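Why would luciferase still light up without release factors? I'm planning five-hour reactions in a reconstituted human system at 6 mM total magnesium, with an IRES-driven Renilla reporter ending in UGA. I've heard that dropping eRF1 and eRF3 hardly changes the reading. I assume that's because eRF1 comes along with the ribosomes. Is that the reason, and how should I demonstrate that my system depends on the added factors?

High activity doesn't establish carryover. In this system, omission lowers activity only a little, but it also sends some luciferase into slower, RNase-resistant bands, so termination really is impaired. That shift occurs with all three stop codons and with β-actin too.

The bands probably arise when a mismatched aminoacyl-tRNA reads the empty stop codon and the chain grows longer. Normal-sized luciferase is made as well, and which form gives the light is unsettled. The longer enzyme may work, or stalled ribosomes may free normal enzyme through slow hydrolysis or traces of release factor too small to detect.

Not every lab gets the same result, so test your own reporter at your five hours and 6 mM magnesium. Give it an N-terminal tag and run it with the release factors, without them, and without eEF2 as a reference for no synthesis. Assay part of each tube for light and put the rest on a Western blot.

Pick the gel after locating the next in-frame stop and the end of your RNA. Each added codon contributes about 0.11 kDa, so 45 would mean roughly 5 kDa. Look over the full lane, and make bigger reactions if the signal is weak, as the extra bands are easy to miss. Nickel resin is an option if a heavy load of His-tagged eEF1 bends the lanes.

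Next, give one aliquot RNase A (0.1 μg/μl, 15 minutes, 32 °C) and compare it with an untreated one on a neutral-pH gel, which protects peptidyl-tRNA. If the shift vanishes, it was attached tRNA. If it survives, that points to extra amino acids.

Should your light collapse on omission, just use activity. Should it hold up with shifted bands, report the shift. Should it hold up with no shift, assay peptide release directly and pursue your carryover idea by probing each cell-derived component, loaded at its per-reaction amount, for both factors next to standards diluted to 1/50 of the working dose.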